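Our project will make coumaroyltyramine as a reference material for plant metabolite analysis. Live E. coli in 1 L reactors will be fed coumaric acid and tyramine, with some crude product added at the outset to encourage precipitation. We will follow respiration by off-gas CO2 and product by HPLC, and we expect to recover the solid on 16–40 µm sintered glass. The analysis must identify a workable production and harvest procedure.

A culture's dissolved-product curve does not tell us how its broth will filter. Seeding can smooth that curve yet worsen clogging without adding product, although its effect on coumaroyltyramine is not established. Simply dropping the seeds is not enough either, because this compound clogs coarse filters even when unseeded. We will therefore measure filtration directly.

1. We will grow otherwise identical cultures with and without seeds.
2. We will determine titer from fully dissolved whole broth, subtracting the product added as seeds, and read respiration from CO2 alone.
3. We will harvest both together and at once time equal volumes through identical filters under the same vacuum. Neither broth will be stored, as aging can itself impair filtration.

If only the seeded broth is slow, we will work unseeded. If both flow well, seeds will stay only if they raise the titer. We will prepare for both to clog by reserving a centrifuge, and in that event we will test centrifugation or an earlier harvest on fresh, unseeded broth.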